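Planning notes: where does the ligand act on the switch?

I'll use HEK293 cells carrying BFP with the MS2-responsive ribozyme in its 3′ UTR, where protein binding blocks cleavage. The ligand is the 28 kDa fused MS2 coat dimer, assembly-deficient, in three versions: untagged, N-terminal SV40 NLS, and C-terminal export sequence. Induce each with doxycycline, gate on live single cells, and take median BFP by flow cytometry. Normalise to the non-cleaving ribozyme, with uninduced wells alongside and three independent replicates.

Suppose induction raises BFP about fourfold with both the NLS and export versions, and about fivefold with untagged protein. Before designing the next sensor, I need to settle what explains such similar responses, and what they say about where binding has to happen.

Suppose the next sensor is built on the conclusion that binding in either compartment suffices, and it fails with a strictly localised ligand. The non-cleaving and uninduced controls would have given no warning, because neither shows where the protein is.

The weak step is assuming that the tags confine it. At 28 kDa, the dimer can diffuse through nuclear pores. The NLS version is made in the cytoplasm and leaks back after import, while the export version enters the nucleus before being expelled. MS2 binding has roughly nanomolar affinity, and induced protein could plausibly reach micromolar levels. Even a few percent of that concentration in the depleted compartment could occupy most switches, so this problem is likely.

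The best explanation for the similar responses is that all three versions supply enough ligand wherever binding matters. Fourfold versus fivefold does not locate that site or show that either compartment suffices. Early nuclear binding is plausible because cleavage can begin during transcription, but these data do not establish it.

Before designing the next sensor, compare a cytoplasmic membrane-anchored ligand with a chromatin-tethered one, verify their localisation, and titrate expression below saturation, comparing responses at matched protein levels.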